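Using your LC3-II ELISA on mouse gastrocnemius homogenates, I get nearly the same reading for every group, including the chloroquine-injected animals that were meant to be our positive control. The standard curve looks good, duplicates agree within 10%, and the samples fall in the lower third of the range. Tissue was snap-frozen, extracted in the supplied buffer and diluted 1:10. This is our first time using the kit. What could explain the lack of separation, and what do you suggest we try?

The likeliest explanation is that chloroquine produced little LC3-II accumulation, as it is inconsistent in skeletal muscle. Your curve and duplicates suggest sound technique, but don't validate the signal from tissue.

The quickest check is to blot the same extracts on a 15% gel with PVDF, and run lysates from cells with and without bafilomycin A1 (100 nM, 2 to 4 hours) in both assays.

1. If the cells respond but the muscle is flat in both, change the positive control. Colchicine at 0.4 mg/kg/day intraperitoneally for two days, with harvest on day three, is more dependable, subject to animal approval. It doesn't raise LC3-II in fed mice in every lab, so confirm by blot. If it fails, try an approved fast during treatment to induce autophagy, rather than a higher dose, since 0.6 mg/kg can be lethal.
2. If only the blot separates the groups, LC3-I may be masking the change. The forms differ by a lipid attachment, and antibodies often recognize both, so ask technical support for cross-reactivity data.
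3. If LC3-II is barely visible, extraction may be incomplete. Blot the pellet in SDS buffer, and if it is there, pulverize the frozen tissue and sonicate in detergent-containing buffer compatible with the kit.
4. If readings don't track dilution at 1:2, 1:5, 1:10 and 1:20, suspect background or matrix interference. Choose a dilution giving 80 to 120% recovery of spiked standard, and normalize to total protein.

Test a few samples before using another full plate. If the ELISA still misses a clear difference, quantify by blot.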